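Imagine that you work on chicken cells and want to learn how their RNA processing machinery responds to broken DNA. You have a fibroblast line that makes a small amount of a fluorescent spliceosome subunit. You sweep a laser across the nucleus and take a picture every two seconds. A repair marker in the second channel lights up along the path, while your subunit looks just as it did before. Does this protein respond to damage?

Most of you would turn up the laser. That makes more binding sites, but a stripe also needs molecules that can reach them. Below saturation, enrichment goes roughly as sites times affinity times free fraction, and your subunit may be almost fully employed in splicing.

So hold the dose steady and change the supply. Express two to four times as much. Then, in the original line, compare an hour of vehicle with an hour of 50 micromolar DRB or, separately, 100 nanomolar spliceostatin A. You might expect stopping transcription or splicing to weaken recruitment, yet either can release your protein and make a stripe appear.

Subtract background, and divide the track's fold change by the whole nucleus's fold change. If all three interventions lift that ratio above one, beyond the noise, availability is a plausible limit. This idea comes from one protein in one human cell type, so check that the drugs speed photobleaching recovery in undamaged nuclei. Even then, you haven't shown that the native protein normally accumulates.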